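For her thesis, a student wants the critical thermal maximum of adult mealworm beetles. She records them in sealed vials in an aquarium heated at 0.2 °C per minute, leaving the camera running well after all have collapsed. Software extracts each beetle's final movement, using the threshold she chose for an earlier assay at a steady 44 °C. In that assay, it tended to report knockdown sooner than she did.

A threshold chosen at steady heat is now being applied to warming water.

1. Which bias is likelier? Overestimation is likelier, because bubbles or flicker after coma probably outweigh the undetected twitches that make static scores early.

2. What would a detection twelve minutes late cost? Multiplying the delay by the heating rate gives 2.4 °C too much.

3. How can she confirm the direction? Evidence is sparse, so each assay type needs its own check. She should measure noise from dead beetles across the ramp and subtract hand-scored endpoints from automated ones for a subset.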